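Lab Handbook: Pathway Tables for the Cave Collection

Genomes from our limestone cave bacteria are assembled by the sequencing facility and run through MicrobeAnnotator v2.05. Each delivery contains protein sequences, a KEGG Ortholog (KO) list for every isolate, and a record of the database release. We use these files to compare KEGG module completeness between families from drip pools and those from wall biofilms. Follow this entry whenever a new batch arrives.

Never score the lists as delivered. Steps 1 and 2 matter most.

1. **Identify the KOs with no numeric threshold.** Use the profile metadata from the facility's KOfam release, since thresholds change between releases. These profiles were built from too few sequences to receive one.

2. **Delete those KOs from every isolate, even where the source says KOfam.** The facility's annotator lets any match to them through, no matter how weak. Expect many of these calls, perhaps most, to be wrong. Just one can make a short module look complete.

3. **Rescore any that you need.** Search the profile against its own source sequences and readmit only hits that equal or beat the lowest score. Few will return. E-values alone cannot exclude superfamily members with different functions. If rescoring is impossible, enter "unassessed" for modules that rely on the KO, because absence has not been shown.

4. **Retain other hits that meet their thresholds.** These have passed a test specific to their profile.

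5. **Give unannotated proteins a second look.** Obtain the unfiltered search output or search again. Collect each protein's hits with E ≤ 1e-5 and a bit score of at least 50% of the threshold, and assign a KO only if they are unanimous. In anvi'o, specify the fraction explicitly. Strict thresholds shortchange little-studied cave lineages, while unanimity screens out ambiguous proteins.

6. **Recompute completeness.** Use the accepted hit with the lowest e-value for each protein, so that it contributes only its best-supported function.

7. **Review what changed.** Compare the original, cleaned, and rescued tables. Look up the hits behind short modules that are unexpectedly complete in unrelated families, because false calls show most clearly there.

8. **Verify calls that carry a conclusion.** Examine reference alignments, conserved domains, and adjacent pathway genes. Recovered proteins may act on similar substrates, better cutoffs may exist, and support for this procedure is computational and confined to bacteria.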